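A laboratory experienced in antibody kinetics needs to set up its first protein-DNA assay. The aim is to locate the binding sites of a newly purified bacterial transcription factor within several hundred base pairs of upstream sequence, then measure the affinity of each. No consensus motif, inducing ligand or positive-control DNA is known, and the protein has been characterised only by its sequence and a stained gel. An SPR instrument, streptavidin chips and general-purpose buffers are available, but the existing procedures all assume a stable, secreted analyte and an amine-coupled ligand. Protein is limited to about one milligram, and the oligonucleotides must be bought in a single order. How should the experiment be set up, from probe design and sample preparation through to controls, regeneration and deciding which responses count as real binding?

Tile the region with 40 bp duplexes overlapping by 20. Give one strand a common 20-base tail complementary to a biotinylated linker, so that one chip captures every tile (ReDCaT). Include the linker, two scrambled duplexes and, since you cannot reorder, tiles offset by 10 bp for confirmation. Anneal with 20% excess untailed strand.

Check the protein by size exclusion, and check A260/A280, where about 0.6 suggests little contaminating nucleic acid. Freeze aliquots, then dilute freshly into HEPES pH 7.4, 150 mM NaCl and 0.05% Tween 20. If it has even one cysteine, store it with 1 mM TCEP and add fresh 1 mM DTT to both running and dilution buffers. In MarR-family proteins, and possibly others, disulfides may link dimers into multimers that inflate responses and hide the sites. Omit EDTA if it may bind metal. A milligram is ample.

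Immobilise linker on both cells and capture 50 to 100 RU of duplex on one. Screen at 10, 100 and 1,000 nM protein with buffer blanks, stripping with 1 M NaCl, 50 mM NaOH for 60 seconds.

Express double-referenced responses as a percentage of theoretical maximum, calculated as captured DNA response × protein-to-DNA mass ratio × 0.78. Real sites reproducibly exceed scrambled controls, saturate at plausible stoichiometry and resist untailed scrambled competitor. Titrate hits from 1 nM to 2 µM and fit at steady state.

If everything binds, first rule out oxidation of any cysteines by pre-reducing the protein and repeating, then raise the salt. If nothing does, try a gel shift with the whole region, since a cofactor or phosphorylation may be needed.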